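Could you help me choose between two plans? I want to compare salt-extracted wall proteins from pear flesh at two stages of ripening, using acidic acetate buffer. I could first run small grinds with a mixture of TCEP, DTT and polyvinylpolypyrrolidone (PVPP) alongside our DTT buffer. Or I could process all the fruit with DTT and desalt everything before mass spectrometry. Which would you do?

A rushed comparison could mistake differences in extract browning for ripening biology. Treat that as a risk in pear: five-week-old Marchantia tips at pH 4.6 brown severely despite DTT, and 10DG desalting doesn't remove the color. Your three additives together make those extracts usable, with TCEP a likely but unconfirmed reason.

Take the first plan. Grind your ripest fruit with 10 mM TCEP, 20 mM DTT and 1% PVPP, beside your DTT buffer with matching PVPP, timing and measured pH. Keep DTT if it gives pale extracts, good yield and clear bands. Otherwise, scale up the mixture once it meets those standards.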